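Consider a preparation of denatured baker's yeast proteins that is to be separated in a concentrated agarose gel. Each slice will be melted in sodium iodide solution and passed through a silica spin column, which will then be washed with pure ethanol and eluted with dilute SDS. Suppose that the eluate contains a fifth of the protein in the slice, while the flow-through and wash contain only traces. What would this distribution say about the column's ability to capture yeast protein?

A weak eluate does not demonstrate weak capture. Uncaptured protein should appear in the flow-through, so the missing material has probably bound and failed to come off. Extra salt would address a loss that is barely occurring.

This pattern is known for total *E. coli* protein, whose recovery rises substantially when the dissolving buffer contains a thiol reductant, although small proteins are only partly rescued. For yeast, it is the first remedy to test.

Combine one volume of gel with ten of 7.5 M NaI and four of 3.75 M NaCl, including 1% β-mercaptoethanol or DTT before heating. Load the column, wash with absolute ethanol, and elute with 0.1% SDS in 20 mM Tris-HCl, pH 8.0. Do not assume that reductant supplied only at elution is equivalent.

Process a matching slice without reductant, boil both spent membranes in reducing SDS sample buffer, and run every fraction beside the input. Extra protein from the untreated membrane confirms failed elution, though a blank lane cannot exclude it. If the treated slice yields more, adopt the reducing buffer.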